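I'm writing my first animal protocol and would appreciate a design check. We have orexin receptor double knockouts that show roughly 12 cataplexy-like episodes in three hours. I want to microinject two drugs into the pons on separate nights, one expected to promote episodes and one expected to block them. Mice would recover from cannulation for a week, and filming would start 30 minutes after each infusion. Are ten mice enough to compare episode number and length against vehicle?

Ten may be enough for a strong promoter, but almost certainly not for the blocker. The cannula and vehicle infusion together can take you from a dozen episodes to fewer than one. Even discounting your baseline by two thirds would leave you about sevenfold too optimistic. Intraperitoneal saline does not have this effect, so experience with systemic dosing will mislead you.

1. Write the protocol around 0.6 episodes per vehicle session, which is 5% of baseline, and show what happens at 2% and 10%. Expect zeros on at least half of vehicle nights.

2. Include a pilot, as this estimate has a slim basis and the cause is unsettled. Film the same mice unoperated, recovered but uninfused, and after vehicle. You will learn which stage costs you episodes and get your own planning rate.

3. Run the promoter and vehicle in every mouse, in random order, four or five days apart. Postpone the blocker until you can raise the control rate. You could try longer recovery, habituation, remote infusion or palatable food, though all are untested. Don't rely on a wheel.

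4. Estimate animal numbers with n = 7.85 × [1/m + 1/(Rm)] / (ln R)², for 80% power at two-sided 5%. Here m is expected vehicle episodes per mouse across sessions, and R is the drug-to-vehicle ratio. At m = 0.6, you need seven mice for a fivefold increase, 41 for a doubling and 82 for a halving. Nightly variability pushes these up, so confirm with negative binomial simulations of your pilot data.

5. Treat length as a separate outcome. Durations are roughly exponential, giving a relative standard error near 1/√N for a mean of N episodes. Your six or so vehicle episodes would give about 40%, too imprecise to claim no change.

Also score running and inactivity for general behavioral effects, and show preoperative counts. A rise that falls short of them could partly reflect relief of the suppression your procedure caused.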